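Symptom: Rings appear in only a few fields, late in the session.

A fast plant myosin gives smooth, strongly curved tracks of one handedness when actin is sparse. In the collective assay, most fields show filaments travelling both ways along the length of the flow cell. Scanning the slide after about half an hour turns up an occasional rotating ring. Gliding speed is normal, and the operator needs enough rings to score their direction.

Likely cause: The surface carries too much actin, even if it is not saturated. High density is thought to reinforce the streams laid down during perfusion, so few filaments curl away into rings. Adding actin to encourage collisions worsens this, and waiting is only a partial remedy.

Check: Calculate N/(A × f), where N is the number of labelled filaments, A is the area in µm² and f is the labelled fraction. Values well above 20 filaments/µm² point to overloading.

Remedy: Prepare a fresh cell at about 15 filaments/µm², close to the start of collective motion. About 2.4 µM filamentous actin is a reasonable first loading. Apply it without ATP and wash thoroughly before activation. Exclude methylcellulose. Acquire images for 15–20 minutes from ATP addition, and score only after the tenth minute, when short-lived rings should have gone.

If the problem remains: Review the wash and reduce the actin again, increasing it only if filaments orbit separately. The minimum useful density has not been established, and other motors or filament lengths may shift the target.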